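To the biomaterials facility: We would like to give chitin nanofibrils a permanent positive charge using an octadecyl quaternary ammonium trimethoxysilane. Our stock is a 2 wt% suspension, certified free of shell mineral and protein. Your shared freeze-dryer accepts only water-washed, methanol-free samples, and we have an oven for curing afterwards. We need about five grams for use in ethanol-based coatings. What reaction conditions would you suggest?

Reply: With chitin, people generally ask first about shell residues covering the surface, but your certificate disposes of that.

The dryer rule has more bearing on the method, because it forces a wash between applying the reagent and baking it on. A coating that is still waiting for heat to secure it can simply be rinsed off. Whatever holds it has to develop while the material is wet.

If you borrowed a standard silanization recipe, you would work at pH 4, where silanols condense slowly. I suspect that you would pour most of the silane away and then decide that chitin is a poor substrate.

My grounds come from cellulose nanofibrils. Washed before curing, they retain essentially none of this silane at pH 4, whereas a day near pH 8 gives a wash-resistant positive charge, probably through earlier condensation. Whether chitin follows suit needs testing.

Start with 100 mg portions and about 6 mmol silane each. Stir the silane in water at pH 8 for two hours, then add the fibrils and enough methanol to reach 2:1 water/methanol. Recheck the pH, stir for 24 hours unheated, wash with water, freeze-dry and cure at 110 °C for an hour. Include pH 4 and untreated portions.

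After an ethanol wash, successful material should show long-chain alkyl signals in carbon-13 NMR beyond chitin's own methyl peak. Compare zeta potentials near pH 9, where chitin's amines are largely uncharged. Before making five grams, send us some for electron microscopy, since pH 8 may also give you aggregates large enough to roughen a coating.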